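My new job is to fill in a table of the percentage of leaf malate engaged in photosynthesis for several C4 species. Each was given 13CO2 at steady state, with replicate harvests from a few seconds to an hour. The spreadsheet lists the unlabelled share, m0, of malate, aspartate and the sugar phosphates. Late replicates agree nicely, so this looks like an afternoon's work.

Before I copy down 100 minus late malate m0, I should ask what has had time to label. An hour lets carbon reach malate outside the C4 cycle, and tight replicates cannot exclude that. Those figures belong in a column headed "upper bound".

What I need is the malate still unlabelled when the fast pool alone has filled. Aspartate can tell me, because it comes from the same oxaloacetate and almost all of it participates. Provided its m0 drops towards zero in a single phase, I will regress malate m0 on aspartate m0, both in percent, using individual samples from the first 20 s. My entry is 100 minus the intercept, with a confidence interval.

Every species and condition needs its own fit, as no fixed factor converts one estimate into the other. I am also assuming similar turnover in the two active pools, and slower malate would make my figure too low. Findings differ between laboratories, and the gap may sometimes be slight, so I will put the columns side by side.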